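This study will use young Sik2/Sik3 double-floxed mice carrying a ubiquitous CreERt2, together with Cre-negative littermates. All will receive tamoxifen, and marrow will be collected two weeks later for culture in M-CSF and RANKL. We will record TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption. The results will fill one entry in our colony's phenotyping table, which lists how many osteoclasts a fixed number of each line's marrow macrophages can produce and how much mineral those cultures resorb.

**Rationale.** Cultures of knockout marrow can mislead when they are used to argue that a gene acts within the differentiating cells. The table asks only what the marrow can produce. Culturing it directly measures that quantity, so the standard comparison between genotypes will be used.

**Procedure.**

1. Marrow from each mouse will be coded and handled separately, with both genotypes represented in every batch.
2. Cells will grow for three days on non-treated dishes in alpha-MEM containing 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. They will then be replated in six-well plates for three days. All later media will contain M-CSF.
3. Macrophages will be seeded in 96-well plates at 2,000 per well with 50 ng/mL RANKL, alongside wells receiving M-CSF alone. A parallel set will be seeded on hydroxyapatite. Medium will be replaced every three days.
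4. Resorbed area will be measured on day seven. Secreted TRAP and TRAP-positive cells with at least three nuclei will be measured on day twelve by someone unaware of genotype.

**Analysis.**

1. The primary outcome will be osteoclasts per well. Secreted TRAP and the percentage of surface resorbed will be secondary outcomes.
2. Replicate wells will be averaged to give one value per mouse, and the mouse will be the unit of analysis. Wells without RANKL will be summarized separately to show the background.
3. Each outcome will be fitted with a linear model containing genotype and culture batch, with sex included if both sexes are used.
4. We will plot every animal's value and give the genotype difference with its 95% confidence interval.

**Reporting.** The estimates will be entered in the table as the osteoclast-forming capacity and resorptive output of marrow macrophages harvested two weeks after body-wide Sik2/Sik3 deletion.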